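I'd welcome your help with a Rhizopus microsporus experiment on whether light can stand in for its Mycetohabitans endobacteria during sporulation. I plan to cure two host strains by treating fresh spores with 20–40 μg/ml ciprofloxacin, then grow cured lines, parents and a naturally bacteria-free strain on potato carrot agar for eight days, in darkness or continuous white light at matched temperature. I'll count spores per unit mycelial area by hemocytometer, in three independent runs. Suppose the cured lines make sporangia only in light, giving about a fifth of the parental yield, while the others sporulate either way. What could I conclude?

Your interpretation depends first on the cure, since ciprofloxacin could leave a few bacteria alive. However, survivors would have to support a fifth of normal sporulation in light and none in darkness, in both strains, although the parents' bacteria work in either condition. That is unlikely, and even then light would be doing something. Bacterial PCR on the light-grown spores and mycelium would confirm the cure.

Light also degrades ciprofloxacin, so could it simply be relieving drug inhibition? You treat the starting spores, and carryover should be greatly diluted by growth on drug-free agar. Illumination can also dry plates or generate peroxide in the medium. With temperature matched these effects should be modest, though the experiment cannot identify a photoreceptor. Hemocytometer losses could shift the yield, but could not explain visibly absent sporangia.

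You could conclude that, with the cure confirmed, light partly substitutes for the endobacteria in these two strains on this medium. It permits sporulation at about 20% of parental yield, while the bacteria are needed for sporulation in darkness and for full output. The naturally bacteria-free strain shows that this dependence is not species-wide. Whether light and bacteria act through the same pathway remains open.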